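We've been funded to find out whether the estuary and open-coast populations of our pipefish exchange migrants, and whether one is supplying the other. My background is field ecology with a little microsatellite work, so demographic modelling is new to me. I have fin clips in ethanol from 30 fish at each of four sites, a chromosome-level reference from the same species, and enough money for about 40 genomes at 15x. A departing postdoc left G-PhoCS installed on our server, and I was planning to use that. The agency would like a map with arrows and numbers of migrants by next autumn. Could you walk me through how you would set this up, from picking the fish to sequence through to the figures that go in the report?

I'd skip G-PhoCS, which averages over thousands of generations, because your agency presumably wants current exchange. Above roughly one migrant per generation, its estimates can also change size and direction between runs, probably because well-mixed populations retain little trace of who moved where. Instead, get quotes for RAD sequencing all 120 fish at about 20x. Check DNA quality first and mix sites across plates.

Map to your reference, call SNPs with Stacks, set aside inversions, then run PCA, ADMIXTURE and pairwise FST. With FST around 0.05 or higher, BA3-SNPs can estimate recent migration each way, provided several seeds agree. Below about 0.02, direction is usually unrecoverable, and otolith chemistry is the better bet. In between, trust it only if fish assign reliably in cross-validation.

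Report the PCA, ancestry bars and a map with supported arrows showing migrant proportions and intervals. Warn the agency now that head counts need abundance estimates, and that direction may stay unresolved.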